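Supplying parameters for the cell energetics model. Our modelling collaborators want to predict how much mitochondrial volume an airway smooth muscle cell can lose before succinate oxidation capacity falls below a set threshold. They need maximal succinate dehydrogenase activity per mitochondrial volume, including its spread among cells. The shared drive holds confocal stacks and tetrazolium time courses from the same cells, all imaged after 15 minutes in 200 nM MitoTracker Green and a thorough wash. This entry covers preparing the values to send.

1. Withhold the archived rates. MitoTracker Green can diminish activity despite washing and an artificial electron carrier. An understated capacity would make the model reach its threshold too early.

2. Assay dye-free sister cultures. This establishes native capacity and how far off the archive is. Evidence for the inhibition is narrow, and no standard adjustment exists.

3. Label fresh cells with CellLight Mitochondria-GFP, which appears to spare the enzyme. Use the recommended dose in growth medium for 24 hours at 37 °C, wash with PBS, and remove serum for 48 hours. Seed generously, since only a little over half will express it.

4. Choose uniformly fluorescent cells that do not overlap, so that each signal belongs to one cell. Collect 0.5 µm sections, deconvolve and threshold. Volume density is mitochondrial volume divided by cell volume.

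5. At 22 °C, add 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA in 0.1 M phosphate buffer, pH 7.4. About 10 mM succinate suffices after permeabilisation. Titrate it, because a maximal rate requires saturation.

6. Read calibrated optical density (OD) at 570 nm every 15 seconds, omitting the nucleus. Fit the linear phase, roughly eight minutes, and deduct the succinate-free slope to remove background reduction.

7. Compute rate = (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × path length in cm). Use optical slice thickness as the path after confirming that OD scales with it, since any error passes into the model. Divide each rate by its cell's volume density.

8. Test labelled, imaged cells against unlabelled controls, with 20–30 in each group, to show that our handling preserves activity.

9. Send only the GFP dataset, and name the label. GFP volume densities exceed those from MitoTracker Red, and nobody yet knows which are truer. Separate dishes for volume and activity cannot substitute, because they lose the per-cell spread. State that the values are capacities under assay conditions, so that they are not modelled as ongoing respiration.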